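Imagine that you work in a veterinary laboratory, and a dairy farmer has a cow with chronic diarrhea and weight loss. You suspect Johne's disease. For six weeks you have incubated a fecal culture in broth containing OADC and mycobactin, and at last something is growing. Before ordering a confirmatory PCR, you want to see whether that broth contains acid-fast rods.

Your instinct is to heat-fix and stain, but much of that smear would float off, albumin and all. Shine UV-C on it after heating, and the broth's own albumin becomes your glue. So dry a thin drop, give it two hours at 65°C, and expose its uncovered surface. You need ten minutes in a crosslinker at around 3.5 mW/cm², or four hours or more under the germicidal lamp with the cabinet shut. Then stain, remembering that the cells may be alive. With veterinary media, confirm the benefit by counting a shaded duplicate.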